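Calcium can read about a fifth too low in a sequential dual-energy CT scan of the abdomen. The software applies a body-size correction designed for iodine, whose X-ray behaviour changes more with size, and so it adjusts calcium too far.

Food laboratories meet a similar pattern, though its cause is unknown. Their assay can recover proportionally less baked egg from trace samples than from rich ones, so a rich reference makes traces look smaller. Each reference misrepresents material unlike itself.

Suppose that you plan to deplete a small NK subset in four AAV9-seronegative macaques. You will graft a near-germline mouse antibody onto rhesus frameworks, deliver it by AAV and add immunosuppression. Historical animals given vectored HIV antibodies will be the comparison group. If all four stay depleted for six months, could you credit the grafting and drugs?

Your comparison group, like the iodine and the rich reference, is standing in for something different. HIV antibodies carry exceptional somatic mutation, which probably raises their rejection rate. They would make your untreated baseline look too poor, and you could credit precautions that did nothing, while risking affinity and perturbing your cells.

We advise piloting the plain chimera first, because mouse variable domains can maintain depletion for about 40 weeks with neither precaution. Evidence comes from only one antibody in a few SIV-infected animals. Keep your domains unchanged on rhesus IgG1 with the LS half-life substitutions, and include three miR-142 target sites. Inject AAV9 at 3 × 10^12 genome copies/kg among six intramuscular sites. Add grafting or drugs if mounting anti-drug antibodies accompany loss of serum antibody and recovery of targets.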